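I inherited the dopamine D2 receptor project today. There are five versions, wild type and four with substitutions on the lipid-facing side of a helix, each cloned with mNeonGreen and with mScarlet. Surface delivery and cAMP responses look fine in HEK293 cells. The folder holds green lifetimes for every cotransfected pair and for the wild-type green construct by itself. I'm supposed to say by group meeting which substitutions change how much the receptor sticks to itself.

Most people would first divide everything by that wild-type lifetime. But a faraway substitution can bring a baseline change as big as the quenching I'm after, and healthy cAMP responses don't vouch for the fluorophore. A shorter baseline would fake stronger association, while a longer one would conceal it.

I can't predict these poorly understood shifts, so I'll repeat the imaging with ten transfections per session, each version with and without its red counterpart, plus a crowding control. Each gets E = 1 − τ(paired)/τ(alone), from its own amplitude-weighted lifetimes. The ranking waits until then.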